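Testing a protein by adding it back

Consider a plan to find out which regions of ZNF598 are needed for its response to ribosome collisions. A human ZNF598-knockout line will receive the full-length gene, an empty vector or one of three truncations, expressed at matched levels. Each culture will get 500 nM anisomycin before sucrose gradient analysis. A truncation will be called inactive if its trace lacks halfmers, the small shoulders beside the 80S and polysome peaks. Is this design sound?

The constructs are suitable, but the scoring rule is not. Halfmers can persist in anisomycin-treated human cells that have no ZNF598, so a dead truncation could pass as functional. A trace cannot reveal whether the extra 40S subunit in a halfmer arrived through initiation or was left by splitting.

Loss of ZNF598 can appear instead as a weaker drug-induced shift out of polysomes and into both 60S and 80S. That shift probably reflects splitting of collided ribosomes, though reduced initiation followed by runoff may contribute.

Add the parental line to the design, and collect an untreated sample and an anisomycin time course for every culture. Integrate the polysome, 80S and 60S regions, then subtract each culture's untreated values. In the empty-vector knockout, look for a smaller polysome fall and smaller 60S and 80S rises, without requiring them to reach zero. The 80S response may vary with cell type, so retain only signals that clearly distinguish parent from knockout. Tabulate halfmers on their own, and call a truncation defective when its changes in the retained signals resemble those of the empty vector.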